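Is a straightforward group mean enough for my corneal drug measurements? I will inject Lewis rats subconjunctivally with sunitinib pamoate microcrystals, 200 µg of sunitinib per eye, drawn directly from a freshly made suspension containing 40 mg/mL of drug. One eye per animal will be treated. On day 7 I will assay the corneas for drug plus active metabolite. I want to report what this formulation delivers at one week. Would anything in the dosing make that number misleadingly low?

Your plan is fine. The thing to look for with these crystals is a fixed dose diluted into a big bleb. In rats, using 100 µL in place of 5 µL cuts the one-week corneal level to about a third, and the retinal level falls much further. Someone dosing that way could blame the formulation for a shortfall that came from the injection volume.

Your concentration rules that out. A 40 mg/mL suspension contains 40 µg per microliter, so 200 µg takes just 5 µL. You are already giving the compact injection, in an albino rat and at the time point for which its advantage is known. There is no dilution penalty to correct for, and no reason to spend animals on an extra volume group.

Take the concentrations at face value as day-7 corneal levels for this dose. With one treated eye per rat, each animal supplies one independent value. Run the experiment as written and report the mean and spread, along with the dose, volume and injection site.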